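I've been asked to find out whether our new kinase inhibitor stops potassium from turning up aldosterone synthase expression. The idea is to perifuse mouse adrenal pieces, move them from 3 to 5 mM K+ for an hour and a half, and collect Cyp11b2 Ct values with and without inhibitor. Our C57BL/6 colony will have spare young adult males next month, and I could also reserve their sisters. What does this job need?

A quick run on the spare males could have me crediting the inhibitor for a flat result that I would also get without it. Male fragments show no detectable induction at 5 mM, whereas female fragments roughly double the transcript. So I need the sisters.

I also need to see that rise in my own hands before spending any compound. Each mouse gives me two glands: I'll hold one at 3 mM and give the other 90 minutes at 5 mM. I'll normalize each Cyp11b2 Ct to the reference gene, subtract the control gland's value from the stimulated gland's, and compute 2^(−ΔΔCt). I'm looking for only about one cycle, so I'll use the scatter to size my groups.

The real experiment then needs vehicle, our inhibitor, and 10 nM tacrolimus to show what complete blockade looks like. Each treatment starts an hour before stimulation and continues through it.

I'll reserve the females today. If their pilot is flat, I'll fix the preparation before the inhibitor goes anywhere near it.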